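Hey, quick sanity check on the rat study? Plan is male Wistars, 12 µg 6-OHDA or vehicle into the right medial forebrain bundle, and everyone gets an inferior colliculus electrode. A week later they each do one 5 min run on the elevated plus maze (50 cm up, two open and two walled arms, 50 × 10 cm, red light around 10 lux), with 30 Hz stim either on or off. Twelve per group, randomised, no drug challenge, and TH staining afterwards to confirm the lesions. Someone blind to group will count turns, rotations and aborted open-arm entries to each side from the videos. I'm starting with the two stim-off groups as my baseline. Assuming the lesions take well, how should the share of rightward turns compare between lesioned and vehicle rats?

The lesioned rats should make a clearly larger share of rightward turns, with the vehicle group averaging near 50%. A right medial forebrain bundle lesion depletes dopamine in the right striatum, so the rats neglect the left side and start fewer movements towards it. They therefore turn towards the lesion. You don't need a drug to see that, and depletion from 12 µg should be well established at a week. Leftward rotation is what you'd expect after apomorphine, which you aren't giving.

I did wonder whether five minutes on a narrow maze would yield enough turns, since lesioned rats move less. They'd have to be nearly immobile for that to hide the bias, though. Dim red light favours exploration, and every reversal in an arm or turn at the centre offers a left or right choice. Fewer turns will make individual percentages noisier, but twelve per group should be enough for a strong asymmetry. Both groups also share the maze and the electrode.

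Calculate right/(right + left) for each rat and compare those values between groups.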